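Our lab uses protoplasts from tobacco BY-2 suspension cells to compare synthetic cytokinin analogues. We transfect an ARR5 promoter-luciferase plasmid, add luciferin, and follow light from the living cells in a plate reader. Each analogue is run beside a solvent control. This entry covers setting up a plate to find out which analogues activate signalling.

Hormone-induced light appears on top of light from luciferase already made, so keep that background low and the induction large.

1. Co-transfect 1 µg ARR2 plasmid with 3 µg reporter per 200,000 protoplasts, because endogenous B-type regulators may limit induction.
2. Begin reading six hours later. Waiting overnight raises basal light and can mask most of the response.
3. Treat at hour seven and read for ten hours. Subtract the solvent curve's area from each analogue's to isolate induction.
4. Check starting times and ARR2 doses with trans-zeatin first, because these settings come from one Arabidopsis culture.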